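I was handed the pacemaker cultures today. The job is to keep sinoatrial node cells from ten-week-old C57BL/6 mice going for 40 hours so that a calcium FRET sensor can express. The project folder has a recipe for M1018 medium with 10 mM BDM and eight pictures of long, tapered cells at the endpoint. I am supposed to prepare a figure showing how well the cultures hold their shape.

Pictures like these usually come from someone scanning a coverslip for a cell worth recording. That search can succeed in BDM, because a few cells still look fresh at 40 hours even though the population has shortened and rounded as it would without an uncoupler. So the folder cannot answer my question.

I'll order (S)-nitro-blebbistatin and use it at 20 µM from plating onward, since it should keep both length and spindle fraction. Plain blebbistatin at around 6.5 µM would keep length, but I'd lose some spindles and its autofluorescence would contaminate my FRET signal.

Not every lab sees the same thing, so I need my own check. I'll split about three pilot isolations among those two drugs, BDM and no supplement, then image random, wide fields at 0 and 40 hours. I'll calculate 100 × elongated cells / all cells and trace midline lengths, including rounded cells in both. Cells per field will flag detachment. Both plots will start at zero, and the pilot's decline and scatter will set my final sample size.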